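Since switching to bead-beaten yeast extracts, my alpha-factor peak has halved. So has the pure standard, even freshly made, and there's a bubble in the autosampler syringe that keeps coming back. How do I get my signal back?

Get rid of the syringe bubble first. Air cushions the draw so that you inject less than you set, and a fresh standard falling equally points away from your extraction.

Top up the wash reservoir with freshly degassed solvent, check that its inlet is submerged, and purge the syringe five or more times. If the bubble clings, flush with isopropanol, then return to your usual wash. Inject the standard five times, looking for the old area and variation within about 2%.

Since the bubble keeps returning, I suspect that yeast debris or glass fines have partly blocked the needle, making the syringe pull a vacuum. Backflush or replace the needle and clean its seat. The next candidate is a loose fitting or worn plunger seal, which needs tightening or a new syringe.

To distinguish them, weigh a vial of water before and after ten 20 µl injections, which should remove 200 mg, plus any programmed overfill. Repeat at a slower draw speed. Improvement suggests a restriction, while a continuing shortfall suggests a leak. If the volume is right but the peak stays small, check the injection valve for leaks and try the standard in a low-binding vial.

From now on, spin extracts at 16,000 g for ten minutes and transfer only the upper supernatant. Rerun the affected samples, because the shortfall probably varied.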